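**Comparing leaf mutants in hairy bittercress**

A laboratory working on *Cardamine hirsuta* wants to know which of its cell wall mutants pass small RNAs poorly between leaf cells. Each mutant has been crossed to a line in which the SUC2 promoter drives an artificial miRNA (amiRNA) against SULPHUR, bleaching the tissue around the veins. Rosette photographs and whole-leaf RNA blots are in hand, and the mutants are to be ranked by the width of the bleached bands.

The amiRNA here is made in companion cells. From there it enters sieve elements, mostly through primary plasmodesmata, and unloads in young leaves. Bands can therefore persist in mutants with defective secondary plasmodesmata, which form across existing walls.

Move the source to the epidermis with the ATML1 promoter. This layer has little chlorophyll and joins the mesophyll through secondary plasmodesmata, so visible bleaching requires crossing them.

1. Choose a clearly bleached, fertile, single-locus line and cross it to the mutants.
2. Divide chlorotic area by total rosette area, looking for partial regreening relative to the parent.
3. Measure SULPHUR mRNA. Ideally it stays at parental levels in isolated epidermis but rises in whole leaves.
4. Before rejecting a mutant with less amiRNA, divide its mesophyll amiRNA level by its epidermal level. A ratio below the parent's suggests impaired movement.

The design rests on a few Arabidopsis mutants. In bittercress, first confirm that expression is epidermal, and that mesophyll expression of P19, which sequesters small RNA duplexes, reduces bleaching while a binding-defective version does not.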